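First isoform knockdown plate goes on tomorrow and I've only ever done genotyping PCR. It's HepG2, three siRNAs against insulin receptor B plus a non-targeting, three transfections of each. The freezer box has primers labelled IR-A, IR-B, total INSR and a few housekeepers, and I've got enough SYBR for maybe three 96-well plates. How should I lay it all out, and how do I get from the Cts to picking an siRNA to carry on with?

Harvest at 48 hours, reverse transcribe equal amounts of DNase-treated RNA, and dilute fivefold. Run all 12 samples in duplicate, plus two water and two pooled no-RT wells, making 28 wells per primer pair. Put IR-A, IR-B and total INSR on one plate and two housekeepers on another, leaving one spare. Look for single melt peaks and duplicates within 0.5 cycles.

Average the duplicates, then subtract each sample's mean housekeeper Ct to get ΔCt. Subtract the non-targeting group's mean ΔCt to get ΔΔCt. The fraction remaining is 2^(−ΔΔCt), so two cycles means 25%.

Pick the siRNA that consistently leaves the least IR-B, ideally under 30%, and clearly lowers the B/A ratio (divide their fractions remaining). Untargeted isoforms often rise or fall somewhat, depending on the siRNA, so don't reject one just because IR-A moves. Total INSR should land between the two. If both fall about equally, that's whole-gene knockdown. Keep the runner-up to confirm any phenotype.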